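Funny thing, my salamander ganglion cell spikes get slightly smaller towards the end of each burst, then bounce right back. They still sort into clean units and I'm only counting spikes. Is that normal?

Yes, that's normal. During a burst, sodium channels don't have time to recover fully from inactivation between spikes, so each spike draws a little less current and looks smaller, and often slightly broader. The channels recover during the pause, which is why the next burst starts at full size. With clean units and spike counts as your readout, you don't need to change anything.

The only way it could affect you is if the smallest spikes slip below your detection threshold, which would undercount the strongest responses. You can settle that in a minute by overlaying the sorted spike times on the filtered trace for a few of your most vigorous bursts. If the last spikes are all marked and assigned to the same unit, carry on. If a few are missed, ease the threshold down a little or loosen the amplitude tolerance in your sorter.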